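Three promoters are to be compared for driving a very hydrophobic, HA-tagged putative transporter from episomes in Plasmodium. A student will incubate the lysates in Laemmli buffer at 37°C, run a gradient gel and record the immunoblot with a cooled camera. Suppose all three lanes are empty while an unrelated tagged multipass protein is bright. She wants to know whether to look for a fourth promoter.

Question 1. Does the bright control show that all three promoters failed?

No. It shows that the blot detects the control. In Plasmodium lysates, a very hydrophobic protein can escape detection after 37°C treatment and emerge after room-temperature incubation while other multipass proteins blot well. Her three lanes share one target, so one preparation problem could empty them all.

Question 2. How well is that effect understood?

It is known from working with one protein, without testing the temperatures in parallel. Warming might aggregate the protein or allow its degradation, though a barely detectable band can also come and go regardless of temperature.

Question 3. What should she do next?

She should prepare the three lysates with protease inhibitors and digest them with DNase I, because unheated samples are otherwise viscous. Each then gets an equal volume of 2X Laemmli buffer and, as a starting point, 45 minutes at room temperature. Before cloning another promoter, she should run these beside an untagged control and examine the image for faint bands at and below the predicted size.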